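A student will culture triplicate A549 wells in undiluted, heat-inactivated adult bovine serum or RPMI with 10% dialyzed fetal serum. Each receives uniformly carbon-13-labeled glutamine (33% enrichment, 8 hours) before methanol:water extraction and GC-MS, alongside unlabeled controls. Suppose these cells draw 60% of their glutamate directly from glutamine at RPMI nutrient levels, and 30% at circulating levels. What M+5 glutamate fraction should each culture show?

Let's follow the carbons first. Glutamine becomes glutamate by losing its amide nitrogen, so a fully labeled molecule keeps all five carbons and appears as M+5. Only 33% of the glutamine is labeled, so we multiply the direct contribution by 0.33. We take that enrichment as the final value in each medium, counting the glutamine already in the serum. Label that travels around the TCA cycle returns mainly as lighter isotopologues and adds very little M+5.

Now we should ask whether adult serum really stands in for circulating nutrient levels. It is undiluted and undialyzed, so it retains its small molecules, and ordinary heat inactivation leaves most of them largely intact. The cells could draw down its smaller glutamine supply, but a couple of milliliters holds roughly several hundred nanomoles, while a subconfluent well would use roughly tens to a hundred in 8 hours. Consumption also removes labeled and unlabeled glutamine alike. At ordinary densities and volumes, we can reasonably apply the 30% figure to serum. The RPMI culture keeps about nine tenths of its usual nutrient concentrations after adding dialyzed serum, so the 60% figure applies there.

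Next, is 8 hours enough for glutamate to approach its plateau? To lose even a quarter of the expected signal, we would need a labeling half-time of about 4 hours. Glutamate in growing cells usually turns over faster, with a half-time of roughly an hour or two at most, so any shortfall should be small.

That gives us 0.60 × 0.33, or about 20% M+5 glutamate, in RPMI with dialyzed fetal serum, and 0.30 × 0.33, or about 10% M+5 glutamate, in adult bovine serum. Those are fractions of total glutamate after natural abundance correction, and the unlabeled controls should show essentially no M+5.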